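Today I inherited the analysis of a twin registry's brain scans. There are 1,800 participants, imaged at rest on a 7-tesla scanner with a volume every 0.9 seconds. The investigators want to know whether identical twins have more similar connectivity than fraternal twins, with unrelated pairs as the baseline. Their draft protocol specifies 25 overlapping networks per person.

These signals arise from broad networks whose parts fluctuate somewhat separately. Giving each network one time course probably creates spurious edges, making people look needlessly different. I will therefore compare 25 modes with 100 and 150 in stochastic PROFUMO, which preserves whole networks while adding overlapping parts. I expect sparser partial correlations and much higher similarity, even between strangers, though I must recheck that without the group prior. First I will count usable modes in group and subject maps, since classic PROFUMO can drop to roughly 40 and switching versions may not prevent losses.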